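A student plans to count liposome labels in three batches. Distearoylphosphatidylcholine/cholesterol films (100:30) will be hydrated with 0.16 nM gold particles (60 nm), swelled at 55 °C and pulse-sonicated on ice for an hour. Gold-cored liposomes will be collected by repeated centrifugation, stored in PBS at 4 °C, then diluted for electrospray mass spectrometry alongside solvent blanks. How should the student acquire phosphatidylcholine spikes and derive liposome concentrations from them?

Each liposome entering the electrospray delivers a packet of lipid, producing a brief ion spike. A clump also produces one spike, so counting requires separate particles. These liposomes are nearly uncharged, lack a polyethylene glycol coat, and are repeatedly pelleted and stored cold in salt. Some aggregation is therefore likely, and dilution may not reverse it. If they averaged two per cluster, the count would halve, and solvent blanks would reveal nothing.

The student should include about 5 mol% PEG lipid, or measure freshly dispersed material, and confirm single particles by light scattering. They should then infuse at a fixed flow, monitoring protonated distearoylphosphatidylcholine at m/z 790.6, or its 184.1 fragment, with millisecond-scale sampling. Spikes above a blank-derived threshold are counted at dilutions where rate scales with concentration.

Concentration equals the blank-corrected spike rate multiplied by the dilution factor, divided by flow rate and detection efficiency. That efficiency needs a well-dispersed standard of known number concentration. Without confirmed dispersion, each batch's result is a lower bound.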